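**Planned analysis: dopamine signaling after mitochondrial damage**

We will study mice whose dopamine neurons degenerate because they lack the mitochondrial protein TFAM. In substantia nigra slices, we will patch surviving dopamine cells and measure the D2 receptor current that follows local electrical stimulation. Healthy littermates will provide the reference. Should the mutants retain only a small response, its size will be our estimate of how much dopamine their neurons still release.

These currents arise from whatever the electrode excites. In nigral slices from mice lacking Munc13 release proteins in dopamine neurons, the α2 adrenergic agonist UK14,304 reversibly removes about half the current, against a sixth in controls. Whether TFAM mutants share this is unsettled, but if so, we could overstate their dopamine release.

In both genotypes, we will therefore record a baseline, apply UK14,304, then confirm reversal with the antagonist idazoxan, each at 1 µM for eight minutes. We will report baseline and drug-resistant amplitudes together.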